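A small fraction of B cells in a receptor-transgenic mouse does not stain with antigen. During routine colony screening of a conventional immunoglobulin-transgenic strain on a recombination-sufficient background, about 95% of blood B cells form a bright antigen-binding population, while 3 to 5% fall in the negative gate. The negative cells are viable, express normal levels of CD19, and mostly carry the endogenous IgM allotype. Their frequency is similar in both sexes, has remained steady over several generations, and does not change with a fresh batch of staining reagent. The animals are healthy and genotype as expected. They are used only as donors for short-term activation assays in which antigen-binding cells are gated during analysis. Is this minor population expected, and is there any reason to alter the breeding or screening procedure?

Yes, this is expected, and there is no reason to change your breeding or screening. Allelic exclusion by conventional immunoglobulin transgenes is incomplete, so on a recombination-sufficient background a few B cells rearrange and express endogenous receptor genes. The endogenous IgM allotype on your negative cells fits this well. The remainder probably pair the transgenic heavy chain with an endogenous light chain, which can also abolish binding. A stable 3 to 5% is ordinary for such strains.

For your activation assays, three habits are useful:

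1. Keep recording the antigen-binding percentage and use donors of similar age, since cells with endogenous receptors can accumulate in older mice. Only a marked or sustained departure from your baseline would merit investigation.

2. Check that your gate still captures the stimulated cells. Antigen occupies and internalizes the receptor, so responders can stain more dimly, and an unstimulated sample will show whether you are losing them.

3. Use the nonbinding cells as an internal comparison wherever they remain clearly separated. They should show little CD69 or CD86 induction with specific antigen while still responding to anti-IgM.

Crossing onto a RAG-deficient background would be worthwhile only if a future experiment required strict monoclonality, such as a long-term transfer in which rare cells could expand. For short assays with gating, carry on as you are.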